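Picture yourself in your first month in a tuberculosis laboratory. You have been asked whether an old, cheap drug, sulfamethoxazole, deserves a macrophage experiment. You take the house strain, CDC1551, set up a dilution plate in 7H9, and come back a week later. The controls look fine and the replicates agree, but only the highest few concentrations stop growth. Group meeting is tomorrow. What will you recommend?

Recommend another plate, because your broth is missing vitamin B12, which bacteria seem to get from their host. Two enzymes release folate from its methylated form. In this strain, MetH is already broken, and B12 turns off the spare, MetE. Folate is then stranded, and the MIC can fall tenfold or more.

So remember three conditions and two strains. Use no supplement, B12, and B12 with 1 mM methionine, and put a MetH-intact strain alongside yours. Start with 1 µM cyanocobalamin, keep it dark, and go higher until the MIC settles. Always check growth without drug, because B12 itself can starve these cells.

Now divide the plain MIC by the B12 MIC. Only the defective strain should give a big number. If methionine fails to erase the difference, simple starvation is a poor explanation.

The evidence is narrow, and in tuberculosis the trapping is inferred. Check both strains in serum-fed macrophages, counting colonies with and without drug at 0 and 72 hours. Generalize only if the intact strain responds too.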